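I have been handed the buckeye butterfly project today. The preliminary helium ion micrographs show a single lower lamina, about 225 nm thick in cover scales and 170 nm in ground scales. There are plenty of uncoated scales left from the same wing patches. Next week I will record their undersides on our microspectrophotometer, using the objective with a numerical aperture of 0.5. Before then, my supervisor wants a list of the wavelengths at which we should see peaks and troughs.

Lamina spectra tend to have the shape of an ideal film's spectrum, but with features 40–80 nm redder than sectioned thickness implies. The lamina behaves as though it had another 20–25 nm, so a list taken straight from the formula would probably be too blue.

First I need dependable thicknesses. At each site, I will tilt the stage until the visible face flips from upper to lower, putting me within about 5° of edge-on. I want at least twelve readings over three scales of each type, with the types kept apart.

Next comes the ideal calculation. Maxima obey λ = 2nd·cosθ/(m + ½), with n = 1.56, thickness d, internal angle θ and integer m. For minima, the denominator is m. At normal incidence, m = 1 gives a cover peak at 468 nm and a ground trough at 530 nm. Our illumination cone shortens these by about 2.5%, to 456 and 517 nm. I will also average the spectra over my final thickness distributions.

Then I make the largest adjustment by adding 40–80 nm. **My provisional predictions are a cover peak near 495–535 nm and a ground trough near 555–595 nm.** If I later fit thickness from spectra, I should expect about 245–250 and 190–195 nm.

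A steady gap like that would be no reason to recut. Residual tilt hides about 1 nm, subtracting metal coating makes matters worse, and the index would have to be an implausible 1.75. The cause remains unknown.

Not every lab finds the same shift, so I must check ours. I will pair sections and spectra at several thicknesses, fit one offset in either wavelength or thickness, and test it on reserved specimens. Wrong shapes or erratic offsets will need investigation, including immersion in index-matched oil to expose pigment. I will make no claims about whole-wing color, which also depends on pigments and stacking.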